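If resting and dividing cells survive a stress about equally well, it is tempting to decide that rest offers no protection. But stress sends many dividing cells into rest. Still counted under their original label, these converts lift their group's survival and narrow the gap.

A similar mistake can make bacteria seem drug resistant. Under an antibiotic, the light-scattering signatures of susceptible cells may move in opposite directions, so that their average looks almost untreated. In both cases, the group's number conceals a division within it. Evolutionary analyses can have such divisions too.

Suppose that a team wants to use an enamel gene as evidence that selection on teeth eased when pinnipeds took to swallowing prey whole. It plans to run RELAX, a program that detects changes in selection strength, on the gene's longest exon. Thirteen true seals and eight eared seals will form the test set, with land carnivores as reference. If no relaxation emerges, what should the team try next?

The test set joins distinct lineages under a label that says nothing certain about how each responded. Wherever that happens, steady members dilute a change and contrary members erase it. "Swallows prey whole" resembles the cells' starting label, and the two families could be moving apart like the bacteria. The team might then abandon an idea that holds for one family.

RELAX adds a hazard of its own. Its shared parameter, K, can indicate significant intensification because of one family while the other is significantly relaxed. And although bacteria can be scored singly, a few short branches offer little statistical power.

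The next step is therefore to test each whole family, ancestral branches included. Both runs need the same explicitly chosen land reference, with the other family left unlabelled and p-values corrected for multiple tests. A nonsignificant family remains inconclusive. If the K estimates fall on opposite sides of 1, the team should report them separately and drop any statement about pinnipeds in general.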